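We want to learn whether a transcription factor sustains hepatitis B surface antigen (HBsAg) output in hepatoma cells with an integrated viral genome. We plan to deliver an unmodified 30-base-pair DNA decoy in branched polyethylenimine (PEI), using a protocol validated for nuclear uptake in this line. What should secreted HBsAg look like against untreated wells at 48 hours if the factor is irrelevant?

Best answer: Most people would ask whether the decoy gets in, but your validated protocol covers that. Notice instead that your comparison withholds the delivery along with the binding site. Whatever is used to administer a test can move the readout independently. In bacterial metabolic mutants, for instance, a sugar added to turn on a rescue gene can restore the trait even when that gene is absent.

Your complex could mislead you as that sugar does. Short DNA in branched PEI can roughly halve HBsAg without harming cells or changing e antigen, and unrelated duplexes suppress it too. Expect a fall even if the factor does nothing.

Measure your baseline with a 30-base-pair duplex lacking the binding site, keeping backbone, dose and PEI ratio identical. Polymer alone, free DNA and plasmid complexes won't reveal it. Credit the decoy only with suppression beyond that baseline, and check that this persists with a different carrier.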